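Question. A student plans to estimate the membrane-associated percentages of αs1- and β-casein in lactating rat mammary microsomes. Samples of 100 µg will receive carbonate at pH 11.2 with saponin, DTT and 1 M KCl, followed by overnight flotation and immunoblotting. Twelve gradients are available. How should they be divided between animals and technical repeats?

Model answer. The design equates resistance to extraction with attachment, although material can stay simply because it is caught nearby. Bacterial proteins, for example, can survive salt and detergent washes without being bonded to the wall. Here carbonate leaves luminal casein, possibly aggregated or trapped, and some floats. Replication would only make an overestimate more precise, and β-casein would be misclassified.

Change the extraction first. Use 0.1% saponin at pH 7.4 with 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20 for 30 minutes at 4°C, to dissociate the micelles. Then use six animals, each supplying one extracted sample and one unpermeabilised control. Require essentially complete release of luminal protein disulfide isomerase, and expect extracted membranes to carry some αs1-casein but no detectable β-casein.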